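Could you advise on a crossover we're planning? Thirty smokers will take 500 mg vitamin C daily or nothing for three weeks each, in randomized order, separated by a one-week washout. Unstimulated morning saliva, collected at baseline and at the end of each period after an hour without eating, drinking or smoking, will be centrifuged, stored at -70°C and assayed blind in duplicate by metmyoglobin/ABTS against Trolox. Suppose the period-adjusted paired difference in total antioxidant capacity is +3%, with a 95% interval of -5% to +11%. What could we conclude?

I first wonder about carryover, since leftover vitamin C could shrink the difference. But saliva is collected at the end of each period, so those supplemented first have been off tablets for four weeks at their control measurement. Excess vitamin C is excreted quickly, and smokers turn it over faster. Hiding a substantial effect would require much of it to persist for that month, which seems unlikely.

Then I consider what the assay measures. Salivary antioxidant capacity comes mostly from urate, with ascorbate contributing roughly a few percent at most. Even doubling salivary ascorbate could therefore produce a change within this interval. That leaves the measurement of total capacity valid, but limits what I can infer from it.

I would conclude that three weeks of 500 mg daily produced no detectable change in these smokers' unstimulated salivary total antioxidant capacity. The best estimate is +3%, and the data are compatible with a 5% fall through an 11% rise, so a large increase is unlikely while a small one remains possible. The washout is adequate for that conclusion. Whether vitamin C status improved or oxidative damage fell would need separate measurements, such as plasma ascorbate and an oxidation marker.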